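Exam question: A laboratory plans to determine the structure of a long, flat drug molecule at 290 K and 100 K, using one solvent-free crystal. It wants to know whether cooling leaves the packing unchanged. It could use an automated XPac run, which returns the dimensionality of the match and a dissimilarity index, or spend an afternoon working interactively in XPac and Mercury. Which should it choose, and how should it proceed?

Model answer: The first option reports how well things match without showing which things were matched. Wherever a method is free to select the parts that agree, a change confined to the other parts is invisible, and the result is biased towards "no change".

Suppose that cooling reorients every second molecule. The undisturbed molecules still repeat in three dimensions, so XPac can return a 3-D construct with a low index. The laboratory would overlook a transition involving half the crystal. Mercury exposes such unmatched neighbours because it overlays a finite cluster, but it has its own limit. Its default 15 molecules, when long and flat, can lie in one double layer, so a transition in which intact double layers slide could also be missed.

The laboratory should choose the interactive work, which lets it close both gaps. It should view the XPac construct and establish that every molecule is included. It should then compare 20 to 30 molecules in Mercury, favouring 30 for this shape, at initial tolerances of 20% and 20°. The cluster must extend beyond a double layer, and borderline mismatches should be inspected. The packing can be reported as unchanged only if the construct includes all molecules and this larger cluster overlays completely.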